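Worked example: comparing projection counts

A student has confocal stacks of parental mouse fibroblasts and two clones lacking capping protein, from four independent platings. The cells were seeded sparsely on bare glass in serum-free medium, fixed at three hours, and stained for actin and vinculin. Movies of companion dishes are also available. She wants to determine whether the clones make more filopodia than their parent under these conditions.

The cells were on bare glass, with no serum proteins to coat it and little time to deposit their own matrix. Filopodia counts can give a false negative when knockout fibroblasts adhere strongly, as on fibronectin, where they fill with stress fibers and focal adhesions. That cause is absent here, so the ordinary comparison is appropriate and no additional coatings are needed.

1. Check image quality. Knockouts can contain several times more filamentous actin than parental cells, so confirm that bright regions are unsaturated and that fine parental projections remain visible.

2. Code the files to hide genotype. Select intact, isolated cells by the same rule in every sample. Do not reject a cell merely because it has spread poorly, since this is expected on glass.

3. Make a maximum-intensity projection of each stack. A single plane at the coverslip would omit filopodia that point upward.

4. Review the companion movies. Filopodia extend from the edge, whereas retraction fibers remain behind as the edge withdraws. If retraction fibers are common, take the counts from the movies, where the two can be distinguished.

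5. Record the number of filopodia on each cell, and measure their lengths from the cell margin to the tip. Apply one scoring definition throughout.

6. Average the cells of each line within each plating. Subtract the parental mean from each clone's mean, which gives four differences per clone for each measurement.

7. Report the mean difference with its 95% confidence interval. With four platings, this is the mean ± 3.18 × s/2, where s is the standard deviation of the four differences.

An increase in both clones supports the conclusion that removing capping protein promotes filopodia in these fibroblasts on glass. A narrow interval around zero can likewise be accepted as showing little effect under these conditions, while a wide interval calls for more platings.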